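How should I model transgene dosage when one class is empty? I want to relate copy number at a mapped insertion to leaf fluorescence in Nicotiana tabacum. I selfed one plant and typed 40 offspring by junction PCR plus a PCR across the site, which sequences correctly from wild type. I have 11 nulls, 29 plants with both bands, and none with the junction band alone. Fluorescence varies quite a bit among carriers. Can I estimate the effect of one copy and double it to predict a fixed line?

Sequence the across-site band from your two-band plants before fitting anything. Your one-copy group may contain about a third homozygotes, which would inflate the estimated effect. Under normal segregation, the chance of none is (2/3)^29, roughly one in 100,000.

Tobacco is allotetraploid. An intact target can dominate the PCR, giving your good wild-type read. When both copies carry a long insert, the primers may settle for the other subgenome and yield the same band size.

Align the homeologs and compare each read with them and with the genomic end of your junction product. Plants consistently showing homeolog bases are probably homozygous. Redesign with more discriminating 3' ends, verify that those plants lose the band while hemizygous siblings keep it, and then fit zero, one and two copies.

If every read matches the target, suspect the insertion and try amplifying both borders. A lethal rearrangement is possible, though unproven, and the fixed line you want to predict may be unobtainable. Use another event.

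For crucial plants, junction-test about 16 unselected selfed offspring. Any true negative rules out homozygosity.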